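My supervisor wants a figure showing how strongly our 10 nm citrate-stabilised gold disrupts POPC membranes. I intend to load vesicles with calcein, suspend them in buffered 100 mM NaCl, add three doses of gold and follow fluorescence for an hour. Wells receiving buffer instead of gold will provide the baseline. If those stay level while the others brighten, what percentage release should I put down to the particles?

Thinking through what that baseline tests, I see a gap. It tells me what saline does alone, but every well containing gold also contains salt. In fluid phosphocholine vesicles like mine, this gold and NaCl together cause rapid leakage, while either alone releases almost nothing. Subtracting a level blank would leave the whole joint effect credited to the gold. Above all, I need wells with gold and no NaCl.

I will make one batch of vesicles holding 50 mM calcein in 3 mM citrate at pH 6.5, and remove free dye by gel filtration into 500 mM sucrose with 3 mM citrate. From that batch I will set up 250 μM lipid in both sucrose and saline, each without gold and at every dose, in triplicate. Since I want to distinguish ionic from osmotic effects, I will measure the osmolarity of the loading solution and match both assay media to it.

I will follow emission at 514 nm with excitation at 494 nm, then add 10% (v/v) Triton X-100 and read the maximum 30 minutes later. Percentage release is 100 × (sample − control)/(maximum − control), using the gold-free control from the same medium.

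I expect a fast rise in saline and next to nothing in sucrose. That quiet trace is not explained by gold quenching the dye or sucrose protecting the membrane. Nor should I caption it "no interaction", because small gold particles still bind in low salt. Why salt matters is unsettled, so I will leave the mechanism out of the caption.

The figure will have two panels, each labelled with its medium, and I will give my supervisor the saline percentages as release caused by gold and NaCl together.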